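A microbiologist would naturally assume that twice the reporter enzyme activity means twice the promoter activity. But challenge bacteria with oxidants, and β-galactosidase can understate the promoter's response, probably because the oxidant damages the enzyme or hampers its production. You have to look at the RNA.

Worm geneticists make a similar assumption about HIM-3, a protein that marks entry into meiosis. In animals missing two particular RNA regulators, germ cells enter meiosis without staining for it. Nobody knows why. These cases share a logic, whatever their mechanisms: the intervention can change the indicator independently of the thing indicated.

Now consider a job in cell culture.

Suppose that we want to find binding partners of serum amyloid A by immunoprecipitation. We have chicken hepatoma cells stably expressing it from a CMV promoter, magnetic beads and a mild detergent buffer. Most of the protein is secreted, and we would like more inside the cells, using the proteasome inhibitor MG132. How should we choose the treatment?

We are applying a broad stress while counting on the cells to keep making something. Whenever you do that, production may move too. MG132 stands where the oxidant or mutations stood, and our protein where the enzyme or marker stood. If its supply shrinks, we lose bait and miss real partners.

The analogy can't give you the direction, so here is the particular fact. A constitutive promoter does not protect this transcript. After 50 µM MG132 for a day, the mRNA can fall and the protein can drop severalfold, inside and outside the cells. The evidence is limited, and the reason unknown. So try 1–10 µM for 2–8 hours, each with matched vehicle. Blot lysate, medium and pellet, and measure transgene mRNA in every condition. Scale up only a treatment that preserves message and viability while increasing soluble bait.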